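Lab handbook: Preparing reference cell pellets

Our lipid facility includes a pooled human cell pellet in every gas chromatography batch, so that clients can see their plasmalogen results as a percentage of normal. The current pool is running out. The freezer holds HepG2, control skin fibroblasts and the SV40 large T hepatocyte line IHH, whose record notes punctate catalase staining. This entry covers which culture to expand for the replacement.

Plasmalogens yield dimethylacetals during acidic methanolysis, and these peaks ultimately depend on alkyl-DHAP synthase reaching peroxisomes. The receptor PEX7 delivers it by recognizing peroxisomal targeting signal 2 (PTS2).

1. Expand the control fibroblasts. IHH lacks PEX7 and is markedly deficient in plasmalogens and phytanic acid α-oxidation, so an IHH reference could make deficient samples appear healthy.
2. Stain candidate cultures for both thiolase and catalase, and require puncta for each. Thiolase reports PTS2 import. Catalase uses PTS1 and, like β-oxidation, looks normal in IHH.
3. Divide C16:0 dimethylacetal by C16:0 methyl ester, and do likewise for C18:0. These ratios establish the pool's reference values.
4. Assay HepG2 beside the fibroblasts before offering it as a liver reference. It suits PTS2 imaging and α-oxidation, but its plasmalogens differ between laboratories and can be very low.
5. Label the IHH vials as presumed deficient. The evidence comes from one stock, so revise that label if ours passes steps 2 and 3 alongside the fibroblasts.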